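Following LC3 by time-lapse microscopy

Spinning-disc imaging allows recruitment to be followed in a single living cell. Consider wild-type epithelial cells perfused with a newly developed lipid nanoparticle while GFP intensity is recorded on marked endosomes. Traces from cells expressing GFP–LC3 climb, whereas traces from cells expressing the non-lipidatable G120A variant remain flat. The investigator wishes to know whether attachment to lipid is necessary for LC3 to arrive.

A fluorescence trace records only tagged LC3, although the endosome also encounters the cell's untagged, lipidated supply. That supply may be recruited in preference to G120A. A flat trace can therefore come from a protein capable of binding, however carefully expression is matched.

The remedy is to film each reporter separately in both ATG5-knockout and parental cells. First verify that the knockout has no LC3-II after chloroquine. Record all four combinations with vehicle, nanoparticles or two hours of starvation, which should mobilize only normal GFP–LC3 in parental cells. Subtract each combination's vehicle trace, since knockouts carry p62 aggregates that bind unlipidated LC3.

Rising traces for both reporters in knockouts show that lipidation is dispensable, whatever G120A did in parental cells. A rise confined to normal GFP–LC3 in parental cells supports a requirement, provided knockouts still form the target endosomes.

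Such masking has narrow experimental support, and competition remains a hypothesis. Corroborate a positive result by immunoblotting for stimulus-dependent retention of endogenous LC3-I after saponin extraction.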